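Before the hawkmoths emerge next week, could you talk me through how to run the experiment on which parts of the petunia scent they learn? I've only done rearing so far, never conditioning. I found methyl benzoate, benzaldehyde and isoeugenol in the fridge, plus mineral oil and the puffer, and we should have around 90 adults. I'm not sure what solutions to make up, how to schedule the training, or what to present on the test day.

Train the moths on the three-part blend, then test each component alone, scoring proboscis extension.

1. Make each compound at 1% and 0.1% in mineral oil, plus a blend containing 1% of each. Use 10 µl on filter paper in separate cartridges, fresh daily. Replace the benzaldehyde if it contains crystals, as it oxidises.
2. Use unfed moths three to five days old, early in their dark phase under dim red light. Restrain them in tubes, heads free, a few hours beforehand.
3. Practise and pilot on 20, then allocate about 45 to paired training and 25 to unpaired controls, running both in daily batches.
4. Give six trials about six minutes apart. Puff for four seconds, offering 25% sucrose to the proboscis from the third second for about four seconds. You may need to uncoil it with a pin. Controls get odour and sugar minutes apart.
5. Next day, present each component and plain oil unrewarded, in balanced order, first at 0.1%, then at 1%, then the blend. At training strength, even weakly learnt components may trigger extension, hiding differences. Finish by checking the sucrose response.

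The 0.1% is a starting guess for moths, so check in the pilot that each compound can be learnt alone at that dilution. Dilute further if all three match the blend.

A component has been learnt if paired moths respond to it more than controls do. Isoeugenol is much less volatile, so retry it stronger before concluding that they ignore it.

Keep rewards tiny so they stay hungry. If extensions are hard to see, film them or record the feeding pump muscle electrically.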